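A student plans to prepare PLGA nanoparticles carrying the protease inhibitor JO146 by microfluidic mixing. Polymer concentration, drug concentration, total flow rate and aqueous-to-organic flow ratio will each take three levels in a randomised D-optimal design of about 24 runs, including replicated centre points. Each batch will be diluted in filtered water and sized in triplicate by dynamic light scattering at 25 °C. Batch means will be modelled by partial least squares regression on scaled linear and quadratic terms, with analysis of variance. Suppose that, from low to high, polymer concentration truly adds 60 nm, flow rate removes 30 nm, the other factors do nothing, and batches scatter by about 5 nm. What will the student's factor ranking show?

In microfluidic nanoprecipitation, more concentrated polymer generally forms larger particles, while faster flow mixes the solvents sooner and gives smaller ones. A D-optimal design varies the factors nearly independently, and scaling lets their regression coefficients be compared directly.

A model with many terms and few runs can fit noise, but here an intercept, four linear terms and four quadratic terms use only nine of about 24 observations. With roughly eight batches at each extreme and 5 nm scatter, each low-to-high difference has a standard error of roughly 2.5 nm. The true effects are about 24 and 12 times that size, so fitted noise cannot plausibly reorder them.

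The ranking will show polymer concentration first, increasing size by about 60 nm, and total flow rate second, decreasing it by about 30 nm. Both will be clearly significant, with scaled coefficients of opposite sign in a ratio near two to one. Drug concentration and flow ratio will lie near zero, in no meaningful order.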